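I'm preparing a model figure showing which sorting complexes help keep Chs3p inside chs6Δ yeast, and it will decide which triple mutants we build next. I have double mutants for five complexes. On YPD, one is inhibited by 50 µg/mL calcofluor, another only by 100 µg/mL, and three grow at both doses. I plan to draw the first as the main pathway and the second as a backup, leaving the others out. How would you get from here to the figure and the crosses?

A figure drawn now could include a false backup pathway and omit a real one. YPD with 100 µg/mL can inhibit trafficking mutants that have gained no chitin, while partial suppressors can look resistant on YPD. Reclassify all five first, chiefly by changing the medium.

1. Make buffered synthetic complete plates, on which reportedly greater chitin production may bring weak effects into view. For one liter, sterilize 900 mL containing 20 g agar, 20 g glucose, 6.7 g yeast nitrogen base and complete supplements. Once cooled, mix in 100 mL sterile 0.7 M potassium phosphate, pH 7.0, or the dye will precipitate. Add Fluorescent Brightener 28 to 50 µg/mL, leaving some plates without it.
2. Try a small batch, as this approach has little validation and backgrounds differ. Use the lowest dose at which chs6Δ apl6Δ, a weak suppressor, falls behind chs6Δ while chs6Δ apl1Δ, the nonspecific control, still grows.
3. Spot your five in tenfold series with those controls, wild type and chs6Δ apl2Δ as a strong positive. Inspect on days two and three at 30°C. Keep anything with repeatable, dye-dependent inhibition beyond the parent's, even if YPD showed nothing.
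4. Assay chitin in the candidates, doubtful negatives and your proposed backup. Heat 35–50 mg of cells in 6% KOH for 90 minutes at 95°C. Digest the washed pellet with chitinase for 18 hours at 37°C and pH 6.0. Quantify N-acetylglucosamine with borate and dimethylaminobenzaldehyde at 570 nm, using 0–2 mM standards. Multiply mM by digest µL and divide by cell mg to obtain nmol/mg, then express it relative to wild type.
5. Choose for your crosses only those complexes whose loss raises chitin above chs6Δ in independent experiments. Before drawing a transport arrow, use fractionation to check that Chs3p itself reaches the surface.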